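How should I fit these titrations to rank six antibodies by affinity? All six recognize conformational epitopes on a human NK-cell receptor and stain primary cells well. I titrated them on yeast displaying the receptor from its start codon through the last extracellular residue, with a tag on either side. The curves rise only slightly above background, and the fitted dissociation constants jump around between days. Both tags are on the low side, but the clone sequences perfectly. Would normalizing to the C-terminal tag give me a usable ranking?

Fix the antigen before fitting anything. Dividing near-background binding by a weak tag mostly gives you noise.

Starting at the start codon means that you kept the native signal peptide, if your receptor has one. Ending at the annotated boundary may also have included a hydrophobic stretch beside the membrane. Either can strongly lower both tags and nearly wipe out conformational binding, probably by causing aggregation and retention of the fusion. That evidence comes from a single protein, without a direct test of the mechanism, so check it on yours.

1. Compare both ends with the known or predicted fold. Drop any native signal peptide, since the vector provides one, and flag hydrophobic residues outside the fold. Try exon junctions as cuts, but retain structural cysteines and anything that your six epitopes need.

2. Make constructs with and without each suspect segment, and induce each on three separate occasions.

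3. Set voltages using another protein that displays well. Measure the N-terminal tag for total display, the C-terminal tag for full-length display, and two of your antibodies for folding.

4. Express every geometric mean as a fraction of the trimmed construct's. If both tags are down, display is worse. If binding is down further, folding is probably worse too. If only the C-terminal tag is down, suspect truncation.

5. Give cells ten minutes at temperatures from about 45 to 75 °C, cool them, and verify that binding declines.

6. Repeat all six titrations on the construct with the best binding and display, and fit those curves.

Trimming may rescue only part of the signal if the fold is also unstable. In that case, mutagenize the trimmed insert at about three nucleotide changes per gene and sort for binding relative to display. Validate hits with an antibody left out of the sort, a heat curve and size-exclusion chromatography of soluble protein. Substitutions can alter epitopes, so confirm any resulting ranking on cells carrying the native receptor.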